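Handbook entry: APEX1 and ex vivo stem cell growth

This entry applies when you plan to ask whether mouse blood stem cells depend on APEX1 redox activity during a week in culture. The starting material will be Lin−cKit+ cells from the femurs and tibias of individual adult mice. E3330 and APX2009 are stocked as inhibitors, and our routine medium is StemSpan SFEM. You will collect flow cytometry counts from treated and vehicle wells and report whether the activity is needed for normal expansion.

1. Prepare polyvinyl alcohol (PVA) medium for this assay. This choice matters more than any other. Both inhibitors reduce seven-day phenotypic stem cell yield by about half in PVA, whereas neither produces a detectable defect in our routine SFEM. Raising the dose in SFEM does not recover the effect.

2. Keep the mice separate and divide each preparation among all conditions. Pairing prevents differences between donors from being mistaken for drug effects.

3. Seed 100,000 cells/ml on fibronectin and culture at 5% oxygen. These are workable conditions for expansion in PVA.

4. Titrate E3330 around 5 µM, with matched vehicle, and choose an effective dose with minimal toxicity. General poisoning would tell you little about APEX1.

5. Include APX2009, starting at 2 µM. A second inhibitor makes it less likely that the result is a quirk of one compound.

6. Renew about 65% of the medium every two to three days, including the inhibitor in the fresh medium. Feeding without it would dilute the treatment.

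7. Count Lin−Sca-1+cKit+CD150+CD48− cells per well on days 3 and 7. Use absolute numbers, because frequency can increase during a real decline in yield.

8. Express each result as R = inhibitor count / vehicle count from the same mouse. This gives the fraction of normal yield that remains.

9. If you are also comparing media, run vehicle and inhibitor in both for every donor. Test whether log(R in PVA) − log(R in SFEM) differs from zero, with negative values indicating greater inhibition in PVA. Separate significance tests in each medium do not test that difference.

10. Name the medium in your report and draw the conclusion from the PVA wells, since an unchanged SFEM count cannot establish that a target is dispensable. If all you have is a negative result from SFEM, repeat the experiment in PVA before writing it up.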